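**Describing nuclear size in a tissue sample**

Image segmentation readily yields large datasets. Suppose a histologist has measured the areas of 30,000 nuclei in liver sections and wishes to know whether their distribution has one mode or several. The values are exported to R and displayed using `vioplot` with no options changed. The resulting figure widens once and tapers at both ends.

This outline does not establish unimodality. Even at this sample size, the default smoothing can conceal two equal groups some 2.5 within-group standard deviations apart, and textbook bandwidth rules are no guide to what a package actually does. Apply `diptest::dip.test(area)` to unrounded values, and treat a small p-value as evidence of several modes. Replot with `DataVisualizations::MDplot`, confirming any peaks in a finely binned histogram. Should both checks be negative, state "no evidence of multimodality", together with the functions used and the separation they detect in simulated samples of equal size.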